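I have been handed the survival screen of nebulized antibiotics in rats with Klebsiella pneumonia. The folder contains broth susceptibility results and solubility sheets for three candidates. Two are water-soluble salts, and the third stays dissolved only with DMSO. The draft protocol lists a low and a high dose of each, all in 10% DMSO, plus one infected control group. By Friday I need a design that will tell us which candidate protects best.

Would one solvent cancel out? Only if it leaves each drug's benefit unchanged, and a drug-free control cannot tell me that. With soluble silver compounds in mice, DMSO seems able to erase most of the top dose's protection and turn the dose response backwards. That is thin evidence for antibiotics in rats, so I need to measure it here.

I will move the salts into sterile water and find the lowest DMSO percentage that holds the third candidate's high dose. Each vehicle gets its own infected sham, run at the same time. The salts will appear in DMSO only as additional bridging arms, ideally at both doses. If I must cut, the low-dose bridges go first.

My benefit estimate is treated survival minus survival in the matching sham. For each salt and dose, I will subtract the water benefit from the DMSO benefit and attach a confidence interval, then test dose by vehicle in a survival model. A wide interval leaves the question open. If the vehicles disagree, I will rank compounds only within each vehicle.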